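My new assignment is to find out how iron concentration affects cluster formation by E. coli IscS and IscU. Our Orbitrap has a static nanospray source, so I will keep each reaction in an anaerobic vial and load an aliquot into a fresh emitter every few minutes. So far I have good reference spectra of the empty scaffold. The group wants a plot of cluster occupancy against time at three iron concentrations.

Every aliquot reports chemistry that took place in the liquid I spray, so that liquid helps set the rate regardless of the source. This rules out our usual ammonium acetate. It inhibits IscS, and a restricted sulfur supply could flatten the iron dependence I am after. Acetate might also compete for ferrous iron, although that is unproven.

My vials will therefore contain degassed 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 50 µM L-cysteine and 2 mM DTT. I will vary ferrous ammonium sulfate around 20 µM and start the clock with 0.2 µM IscS.

Switching salts only reduces the inhibition, so I need an independent reference first. I will follow assembly by anaerobic circular dichroism at each iron level, both in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Initial slope ratios will estimate the remaining slowdown and reveal whether the trend changes.

Only then will I plot cluster-bound over total IscU signal, counting loading delays, and check it against the formate optical curves.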